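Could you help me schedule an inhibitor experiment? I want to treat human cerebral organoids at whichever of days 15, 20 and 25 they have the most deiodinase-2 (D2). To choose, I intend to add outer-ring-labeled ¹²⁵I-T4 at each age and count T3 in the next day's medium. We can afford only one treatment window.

Young cerebral organoids can have active D2 without releasing any detectable labeled T3, so your medium could leave you nothing to rank. This is established at day 20 for male iPSC-derived organoids from one protocol. At your other ages, medium would need checking against sonicates anyway, so use sonicates throughout.

1. Harvest on the exact days, as activity can almost triple in five. Wash in cold PBS, sonicate on ice and measure protein.
2. Use tracer purified that day, with 0.5 µM T4 and 10 nM unlabeled T3 at every age.
3. Begin with 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm in 200 µL, for 1–3 hours at 37°C. Pilot for linearity, under 20% substrate consumption and comparable labeled T3 and iodide.
4. Separate the products and subtract tissue-free blanks. Multiply the T3 fraction by twice the pmol T4, then divide by mg protein and hours.

These rates describe enzyme capacity and don't establish how much T3 living organoids make. Schedule treatment for the age with the highest capacity.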